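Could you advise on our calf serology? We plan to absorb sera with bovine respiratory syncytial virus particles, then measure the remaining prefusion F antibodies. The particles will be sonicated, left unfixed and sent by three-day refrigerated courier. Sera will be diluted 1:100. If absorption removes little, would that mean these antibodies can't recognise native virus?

Consider the journey, during which a changeable material goes unprotected. Such samples arrive with less of their starting form and more of its products. Even the protein partners SpyCatcher and SpyTag can apparently keep bonding in storage after boiling, possibly because one refolds.

Your F could likewise keep changing, leaving little prefusion protein to absorb anything and making useful antibodies look irrelevant. I suspect this because on human strain A2, sonication can leave prefusion F scarce, and three days at 4 °C almost eliminates it.

Compare fresh and shipped particles with prefusion-specific and total-F antibodies that recognise bovine F. Preferably, time the harvest for a high ratio, skip sonication and absorb that day. Otherwise, fix before shipping, testing around 0.05% formaldehyde for 12–24 hours at room temperature and choosing a concentration that retains both signals.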